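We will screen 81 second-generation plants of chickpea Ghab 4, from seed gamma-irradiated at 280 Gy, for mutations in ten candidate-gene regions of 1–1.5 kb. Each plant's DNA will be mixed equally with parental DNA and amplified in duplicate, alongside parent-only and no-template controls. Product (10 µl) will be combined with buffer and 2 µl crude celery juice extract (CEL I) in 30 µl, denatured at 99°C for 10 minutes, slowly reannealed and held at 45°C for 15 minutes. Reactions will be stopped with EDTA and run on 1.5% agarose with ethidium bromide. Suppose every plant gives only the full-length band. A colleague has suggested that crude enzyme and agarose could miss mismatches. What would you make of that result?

A full-length band means no mutation only if an active nuclease has met a heteroduplex. Mixing with parental DNA ensures that even homozygous changes can form heteroduplexes, and melting and slow reannealing produce them. EDTA stops the metal-dependent enzyme, appropriately, at the end.

The colleague's concern is about sensitivity. Crude celery extract contains other nucleases that can add background, and agarose with ethidium bromide can miss faint fragments or cuts near an end. However, in these unpooled mixtures, roughly 40–50% of duplexes from a mutant plant would be mismatched, and fragments of a 1–1.5 kb product resolve well on 1.5% agarose. Those limitations might lose an occasional variant, but would not blank the screen.

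The heating step matters far more, because it acts on everything in the tube. As written, the celery extract is added before the ten minutes at 99°C. CEL I is a protein that tolerates 45°C, but near-boiling for that long should inactivate essentially all of it, and useful refolding in a crude extract is unlikely. Heteroduplexes therefore form only after the enzyme has been destroyed. The controls cannot reveal this: parent-only DNA should stay uncut, the no-template lane should stay empty, and duplicates will agree.

Uniform full-length bands are thus the expected result whether or not mutations are present, and they say nothing about these plants' genotypes beyond successful amplification. The PCR products should be denatured and reannealed first, with extract added only after cooling, followed by 45°C for 15 minutes and EDTA. A known mismatched pair of amplicons should be included to demonstrate cleavage and titrate the extract. The corrected screen could still be negative, since it covers only about 1 Mb in total and gamma-induced small mutations are sparse, but only then would a negative be interpretable.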